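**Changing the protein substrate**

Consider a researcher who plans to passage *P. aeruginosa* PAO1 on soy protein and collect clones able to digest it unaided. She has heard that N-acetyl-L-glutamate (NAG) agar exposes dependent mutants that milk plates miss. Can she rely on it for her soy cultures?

First test the ancestor against its rpoS null mutant, beside about 90 late-passage, halo-positive clones. Use ammonium-free M9 agar with 0.5% NAG and 0.5% sodium pyruvate for 24 hours at 37°C.

After casein passage, halos alone can misclassify a quarter of the population, and NAG does expose rpoS cheaters. With soy, both the problem and the remedy need confirming. If the controls differ, she should screen routinely and reject poor growers, checking several by sequencing and growth alone and in mixture. Otherwise, she should choose clones by rpoS sequence and independent growth on soy.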